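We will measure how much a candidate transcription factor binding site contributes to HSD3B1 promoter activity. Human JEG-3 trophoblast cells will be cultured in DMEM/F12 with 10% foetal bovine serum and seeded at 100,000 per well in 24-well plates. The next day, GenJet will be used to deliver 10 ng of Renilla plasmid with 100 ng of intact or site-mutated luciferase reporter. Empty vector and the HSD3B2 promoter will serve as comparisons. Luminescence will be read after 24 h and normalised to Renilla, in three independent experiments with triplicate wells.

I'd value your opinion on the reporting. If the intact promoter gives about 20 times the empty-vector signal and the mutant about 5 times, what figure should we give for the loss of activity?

Let's put three numbers on the board: empty vector 1, mutant 5 and intact promoter 20. The mutant retains 5/20 of the signal, a 75% loss. If we first subtract the empty vector, it retains 4/19, a 79% loss. Empty vector is an imperfect measure of background, but the choice moves us only four percentage points.

Could the cells be something other than JEG-3? A different line could have different transcription factors and depend differently on this site. However, that would take mislabelling or substantial overgrowth, and nothing here suggests either. Strong HSD3B1 promoter activity is what we expect from trophoblast cells, although it does not authenticate them. Both constructs also go into the same culture, so cell identity could not by itself create the difference between them.

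We should report that mutating the site reduced Renilla-normalised promoter activity by about 75%, or fourfold, in JEG-3 cells. We can set the intact promoter to 100% in each experiment and show the mutant at about 25% and empty vector at 5%, stating that background was not subtracted. The site is a major contributor to this reporter's activity, with the mutant still clearly active above background.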